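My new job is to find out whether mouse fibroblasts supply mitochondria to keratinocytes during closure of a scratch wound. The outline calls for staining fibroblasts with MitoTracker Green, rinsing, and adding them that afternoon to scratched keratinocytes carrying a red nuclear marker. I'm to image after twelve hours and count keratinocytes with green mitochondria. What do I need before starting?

I need to know that green means transfer, since freshly stained donors can pass on dye alone. I'll rest washed, stained fibroblasts for 1 or 24 hours, let them condition fresh medium for twelve hours, and put it, filtered, on keratinocytes. Unstained fibroblasts will supply the control medium. If only the short rest produces staining, I'll stain a day ahead. If neither does, the afternoon plan is reasonable. If staining persists after the long rest, I'll try less dye. I'll then verify the main finding with a mitochondrially targeted fluorescent protein.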